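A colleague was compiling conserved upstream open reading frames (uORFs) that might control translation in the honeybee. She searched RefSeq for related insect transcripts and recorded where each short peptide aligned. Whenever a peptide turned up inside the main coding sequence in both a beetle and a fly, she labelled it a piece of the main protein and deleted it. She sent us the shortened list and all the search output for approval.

The deletions need revisiting. A gene with a true regulatory uORF can also make splice variants that join it to the main ORF. In plants, these can account for roughly a quarter of homologous transcripts, scattered across distant lineages. A beetle and a fly therefore cannot establish misannotation.

She should return to the hits that match both the uORF and the main ORF. A hit is fused when the uORF match falls inside the transcript's largest ORF, in any frame, and separate otherwise. For candidates with at least ten transcripts, she should calculate fused / (fused + separate).

The crucial step is to score established insect regulatory uORFs identically and choose a cutoff that keeps them. Plant candidates are set aside at 0.3 or above, but that value may not transfer, and its error rates are unknown. If few insect controls exist, her cutoff must stay provisional.

Candidates just beneath it, with widespread fusions, should be restored as unresolved. They still need peptide conservation checks and a reporter comparison of native and frameshifted uORFs.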